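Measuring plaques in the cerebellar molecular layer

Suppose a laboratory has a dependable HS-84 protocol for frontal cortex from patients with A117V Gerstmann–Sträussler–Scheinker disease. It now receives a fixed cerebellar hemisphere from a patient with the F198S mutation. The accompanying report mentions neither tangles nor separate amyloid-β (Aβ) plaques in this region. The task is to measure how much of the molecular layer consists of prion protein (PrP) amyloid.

A dye must be validated again whenever the variant or region changes. HS-84 and its relative pFTAA can fail to light F198S cerebellar cores that are plainly amyloid by thioflavin S. Their fluorescence instead follows a surrounding shell, probably of Aβ, which can occur without tangles or separate Aβ plaques. The established protocol could thus omit virtually all of the intended target.

Prepare four adjacent sections for thioflavin S, HS-84, mid-region PrP immunostaining and Aβ immunostaining. Spare the dye sections formic acid retrieval, and use the A117V cortex as a positive control. Identify cores from thioflavin S and PrP, then ask whether HS-84 fills them or merely encircles them. Unless it fills them, quantify with thioflavin S, removing Aβ shells by reference to both immunostains. Load equals 100 × confirmed core area / sampled molecular layer area.

Different filament folds might explain why the variants stain differently, but this is unproven and the observations are few. Double labelling for Aβ will test the shell's identity in your own material.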